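Turn a wheat leaf over and, by some infrared reflectance indices, it becomes wetter. I've been reading that this gap can exceed the effect of irrigation, probably because tissue structure or composition also affects those wavelengths. What I take from it is that a measurement named for one property can respond to another.

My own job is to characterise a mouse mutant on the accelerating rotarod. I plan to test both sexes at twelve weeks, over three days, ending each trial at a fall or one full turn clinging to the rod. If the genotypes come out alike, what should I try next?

Time on the rod has two sources, as the leaf signal seems to, and any group rich in the second will appear rich in the first. Keeping pace corresponds to water, and hanging on to leaf structure. Simply switching to fall times could therefore make poor clingers look uncoordinated.

But the botanist is happy to lose the structural signal, whereas I want any motor phenotype. If my genotypes differ mainly after the first rotation, my stopping rule pushes a real difference toward zero.

So I'd rerun with video, marking the first passive rotation, counting all rotations, and stopping only at a fall or 300 seconds. I'd compare walking time and remaining time separately, since their mean differences add up to the total. A walking deficit would fit poor coordination. A deficit confined to the remainder would send me to grip strength or wire hanging before I claimed weakness.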